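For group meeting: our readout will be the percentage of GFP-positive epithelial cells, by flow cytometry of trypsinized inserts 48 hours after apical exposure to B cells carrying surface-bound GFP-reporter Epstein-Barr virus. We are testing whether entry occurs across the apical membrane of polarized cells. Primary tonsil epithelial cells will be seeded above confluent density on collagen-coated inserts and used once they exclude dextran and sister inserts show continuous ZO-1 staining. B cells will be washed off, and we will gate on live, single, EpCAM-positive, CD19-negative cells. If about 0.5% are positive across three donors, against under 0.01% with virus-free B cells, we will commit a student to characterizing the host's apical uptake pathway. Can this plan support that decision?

The first issue is whether the GFP-positive events would be infected epithelial cells. Residual B cells and conjugates are the obvious impostors, but washing and gating on live, single, EpCAM-positive, CD19-negative cells address them. A signal at least fifty times the virus-free background across three donors would also argue strongly against autofluorescence or a peculiar culture.

The harder step is from apical exposure to apical entry. Inserts permit that inference when the responding cells are representative of a sealed, polarized sheet. If a large fraction became infected, a few imperfect sites could not explain the result. Here the entire signal comes from one cell in 200, so polarity must hold for those particular cells.

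Neither quality check establishes that. Dextran exclusion averages over the insert and can miss rare sites where basolateral membrane is exposed, such as the rim or places where cells are extruding. Continuous ZO-1 on sister inserts describes the general architecture, but says nothing about the cells that become infected. Moreover, tonsil epithelium naturally stratifies, and seeding above confluence could leave unpolarized cells sitting on top of an intact barrier. These would meet the B cells first, cause no dextran leak and pass the EpCAM gate.

Such cells need not be common. If they made up 2% of the culture and a quarter became infected, they would supply the whole 0.5% without any entry through a polarized apical membrane. Their actual frequency is unknown, but the same seeding procedure could reproduce them in all three donors. Trypsinization then destroys the positional information that would distinguish the two explanations, leaving a real risk that the student would pursue a pathway the experiment never detected.

The flow result alone therefore cannot support the commitment. I recommend fixing additional exposed inserts from each donor intact at 48 hours and taking confocal stacks of the GFP-positive cells, with nuclei, ZO-1 and an apical marker stained. Position at 48 hours will not prove the route of entry, but it directly tests the main alternative. Commit the student only if the positive cells lie predominantly within the polarized sheet, with their own apical surface and complete junctional ring, away from piles, gaps and the rim.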